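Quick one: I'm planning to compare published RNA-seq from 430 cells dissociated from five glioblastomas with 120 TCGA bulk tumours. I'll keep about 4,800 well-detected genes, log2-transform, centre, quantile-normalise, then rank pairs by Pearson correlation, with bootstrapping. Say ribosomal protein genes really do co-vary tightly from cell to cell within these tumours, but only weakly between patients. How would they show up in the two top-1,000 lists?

With 4,800 genes you have about 11.5 million pairs, so each top 1,000 is roughly the strongest 0.01%. There are around 80 cytoplasmic ribosomal protein genes, giving over 3,000 possible pairs, so that one module could fill much of a list.

I did wonder about dropout weakening the single-cell correlations, but these transcripts are among the most abundant and reliably detected, so they suffer least. You are also ranking within each dataset, so the single-cell coefficients needn't match the bulk ones in size.

Each bulk sample averages over huge numbers of cells, which removes the cell-to-cell fluctuations and leaves differences between patients. On your assumption, ribosomal pairs correlate only weakly there and will be outranked by programmes that vary strongly between tumours, such as immune or stromal content.

So expect ribosomal protein pairs to form a dense, bootstrap-stable cluster in the single-cell top 1,000 and to be scarce or absent in the bulk list, making them largely single-cell-specific.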